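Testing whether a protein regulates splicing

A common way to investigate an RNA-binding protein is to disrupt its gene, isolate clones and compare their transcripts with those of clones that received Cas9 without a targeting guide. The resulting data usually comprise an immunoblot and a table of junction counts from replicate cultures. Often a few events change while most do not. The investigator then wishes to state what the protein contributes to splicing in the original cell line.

The answer depends above all on how much protein the control contains. A clone that has passed through selection may express far less than its parent, yet give a band and sustain the protein's essential function.

Let f(x) be the spliced fraction at protein level x. The experiment yields f(control) − f(0), but the question concerns f(parental) − f(0). A control at one tenth of the parental level reveals one tenth of a linear response and may miss a threshold response entirely. Replicates all share this bias. Proceed as follows.

1. Measure the dose. Culture the parent, several controls and the knockout together, inducing them if expression requires it. Quantify the protein on a single blot against a parental dilution series, with markers for loading and any induction.

2. Select controls close to the parent, and assay parental RNA as well. At comparable read depth, a low expresser can identify very sensitive targets but cannot rule out others.

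3. Express each event as spliced/(spliced + unspliced), since raw junction counts also rise and fall with transcript abundance.

4. Verify several established targets by RT-PCR or qPCR. A lone responder may simply be the target needing the least protein.

5. Return the protein to the knockout at graded doses that reach parental abundance. This separates dosage from other clonal changes. Because clones can adapt, also deplete the protein acutely in parental cells or titrate it against a minigene.

6. Limit the conclusion to the dose examined. With a low or unmeasured control, state that an effect at normal levels remains possible.

Reduced expression in controls has been described in only one line, and its cause and prevalence are unknown. It has not been proved to explain a missing splicing effect, and compensation is also plausible. When the control matches the parent, known targets respond and acute depletion agrees, a null does support little influence under the conditions tested.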